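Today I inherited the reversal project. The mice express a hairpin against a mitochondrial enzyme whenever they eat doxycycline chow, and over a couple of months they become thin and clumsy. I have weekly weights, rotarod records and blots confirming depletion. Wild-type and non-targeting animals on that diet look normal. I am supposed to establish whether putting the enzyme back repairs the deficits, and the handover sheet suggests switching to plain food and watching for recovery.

What would plain food actually change? The hairpin would subside, although the enzyme might return slowly and unevenly across tissues. I would also be taking away an inhibitor of mitochondrial translation.

At first I thought the controls covered that. But they only tell me that mice with healthy mitochondria tolerate doxycycline. If depletion makes the drug harmful, only my knockdowns will benefit from stopping it. I would get a genotype × withdrawal interaction under either explanation.

So I need to bring the enzyme back while the drug stays. I'll recode its cDNA to evade the hairpin and choose an AAV that reaches the affected cells. I'll try several doses first, looking for roughly normal levels in the target tissue. I must assay the heart too, because it could be badly overloaded before the brain gets enough.

When deficits appear, I'll balance the mice by performance and randomize them to the construct or empty vector, all on the same doxycycline as before. My answer rests on those two arms. Around them I'll put a withdrawal arm, medicated controls without knockdown, transgenics that were never induced, and some healthy vector recipients for toxicity.

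I'll allow about twelve weeks of weighing and rotarod testing. I need enough animals to sample nervous tissue, heart and muscle at the start, early in recovery and at the finish, for enzyme levels, a downstream marker and neuron counts.

If the construct helps, I have grounds to credit the enzyme. If only withdrawal helps, especially while the enzyme is still low, I'll suspect the drug. Even then, a small protein gain might suffice, and I must check whether the vector missed cells, overshot or arrived after neurons had died.

The evidence for this vulnerability is slim and labs disagree. I'll check it directly by giving doxycycline to mice whose deficiency does not depend on it.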